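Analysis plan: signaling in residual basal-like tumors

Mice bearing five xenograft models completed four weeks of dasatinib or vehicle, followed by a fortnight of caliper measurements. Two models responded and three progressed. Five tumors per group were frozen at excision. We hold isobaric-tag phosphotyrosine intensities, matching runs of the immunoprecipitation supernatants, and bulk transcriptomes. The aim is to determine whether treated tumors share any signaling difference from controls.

Tumor signaling can stay suppressed for one to three weeks after prolonged dasatinib, although the drug leaves the blood quickly. We therefore predict reduced target phosphorylation at day 14. Assuming recovery from the half-life would lead us to dismiss a real treatment effect.

Loading will be corrected with supernatant channel medians, which preserves any overall loss of phosphotyrosine. Because baselines differ, each site's value will be log2(treated intensity / mean vehicle intensity of the same model). Tests across models will use Benjamini–Hochberg correction, with direction reported for each.

The primary readout is a joint decline in Src family kinases and their substrates, supported by kinase enrichment on the decreased phosphoproteins. DDR1 and ephrin receptors will serve as specificity checks. Tumor size, protein levels and immune content will be examined as alternative explanations.

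Progressing models will be included, because suppression can accompany growth and does not establish dependence. An absence of shared transcript changes will not overrule the phosphorylation result. Our prediction rests on narrow evidence, so we will report effect sizes with intervals and leave the mechanism open.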